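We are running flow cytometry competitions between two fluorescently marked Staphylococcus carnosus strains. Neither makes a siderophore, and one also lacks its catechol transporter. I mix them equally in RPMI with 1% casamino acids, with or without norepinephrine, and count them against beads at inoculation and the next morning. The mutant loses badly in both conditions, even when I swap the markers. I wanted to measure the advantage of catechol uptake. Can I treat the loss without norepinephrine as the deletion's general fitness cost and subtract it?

That subtraction could remove the very advantage you want to measure. Commercial casamino acids can carry catechol-like compounds that deliver iron through the transporter. Your parent may therefore be using catechol uptake in both conditions, with norepinephrine adding little. This has support in only two staphylococcal species, so establish whether it applies to your strains and lot.

1. Wash the cells and compete them without norepinephrine in four media: RPMI alone, RPMI with casamino acids, and each of those with 20 µM FeCl₃. Include single-strain cultures.

2. Use the bead counts to calculate each strain's growth as ln(final cells per mL ÷ initial cells per mL). The parent's advantage is its growth minus the mutant's. Inspect both values, because a steady ratio can simply mean that neither strain grew.

3. If casamino acids increase the advantage and iron removes it, suspect a carrier in the supplement. Confirm that restoring the transporter restores competitiveness. A deficit that persists with iron points to some other defect.

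4. Move to RPMI alone if its iron-replete yield is adequate. If it is not, add filter-sterilized purified amino acids at the lowest level that works, including any the strains cannot make. Validate this recipe with the same four-way comparison. Do not rely on Chelex-treating the hydrolysate, since the organic carriers may remain.

5. Check the final medium with separate cultures. Both strains should grow poorly without ligand and well with excess iron, and a known usable catechol should rescue only the parent.

6. Repeat the competitions, adding a complemented strain against the mutant. For each strain, subtract growth without norepinephrine from growth with it.

A benefit that falls with the deletion and recovers with complementation can be credited to the transporter. The parent's benefit minus the mutant's then gives the advantage you set out to measure.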